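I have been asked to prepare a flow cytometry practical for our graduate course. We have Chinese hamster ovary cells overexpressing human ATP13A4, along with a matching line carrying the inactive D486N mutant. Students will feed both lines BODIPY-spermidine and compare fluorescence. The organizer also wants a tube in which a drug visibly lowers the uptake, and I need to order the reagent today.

I will order methylglyoxal bis(guanylhydrazone), or MGBG, which competes for uptake, and apply 10 µM for 30 minutes before the probe. Benzyl viologen is the familiar choice, but it can inhibit native uptake in one line while leaving uptake driven by overexpressed ATP13A4 untouched in another. Students could then wrongly conclude that the transporter does nothing. The overexpression evidence covers only one human cell background, so I will try both drugs on our hamster cells before class, looking for dimmer wild-type cells, unchanged mutant cells and good viability.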